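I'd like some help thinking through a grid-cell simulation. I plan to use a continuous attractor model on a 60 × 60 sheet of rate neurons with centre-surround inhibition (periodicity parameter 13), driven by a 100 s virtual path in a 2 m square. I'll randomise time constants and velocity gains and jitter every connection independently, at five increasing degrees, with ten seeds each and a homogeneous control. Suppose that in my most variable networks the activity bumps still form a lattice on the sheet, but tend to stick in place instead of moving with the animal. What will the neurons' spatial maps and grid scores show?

A neuron has a spatial grid only because the lattice slides past it in step with the animal. If the bumps stick, neurons beneath them stay active almost everywhere, while those between them stay nearly silent. Occasional slips break the correspondence between position and lattice phase, so revisiting a location gives different rates.

Your seeds and homogeneous control all share one sheet size, so they could not reveal a disruption peculiar to 60 × 60. A larger sheet can average out some disorder, and a poor fit between lattice and sheet can add strain. But your sheet holds several periods each way, the control shows whether that geometry permits movement, and connection jitter creates preferred bump positions at any size. Changing size could shift the degree of jitter at which sticking begins, but it would have to restore faithful movement to rescue the grids. It is unlikely to remove the effect generally, and it cannot change what a stuck lattice produces here.

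Expect your most variable networks to give nonperiodic maps: some broadly active, some almost empty, and others with irregular patches or streaks along the path where the lattice slipped. Grid scores should cluster near zero or slightly below, with occasional chance positives and undefined values for silent or flat maps. Controls should retain high scores, with intermediate networks declining as sticking increases. The sheet itself may still look convincingly hexagonal, so plot lattice displacement against the animal's displacement to show that path integration is what failed.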